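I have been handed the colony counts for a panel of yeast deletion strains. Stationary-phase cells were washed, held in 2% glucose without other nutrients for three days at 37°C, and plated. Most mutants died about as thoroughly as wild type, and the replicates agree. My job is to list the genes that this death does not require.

Counts like these arise when someone borrows the glucose concentration from growth medium. That is 110 mM, yet killing levels off near 10 mM. Wild type looks equally dead at both, but a deletion can improve survival about a thousandfold at the lower dose and show nothing at the higher. More replicates would only repeat the masking, so I cannot write the list yet.

First I will titrate wild type at 0, 2, 4, 6, 8, 10, 20 and 110 mM, fixing culture age, density, temperature and duration. The 10 mM figure rests on one strain background, so ours may differ. I want the lowest dose that kills fully, with counts still above the plating limit.

Then I will run the panel there and at 110 mM. Survival, S, is final over initial colony-forming units, and protection is log10(S_mutant / S_wild type). I will compare protection between doses with confidence intervals, checking that glucose remains in the low-dose supernatant. Rescue confined to that dose gets reported as dose-dependent. Today I can claim only "no protection detected at 2% glucose."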